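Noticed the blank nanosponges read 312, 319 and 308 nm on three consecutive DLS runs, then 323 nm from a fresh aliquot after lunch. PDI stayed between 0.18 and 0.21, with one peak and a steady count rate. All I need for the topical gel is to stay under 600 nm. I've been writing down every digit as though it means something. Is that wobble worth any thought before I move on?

No, that wobble is ordinary DLS repeatability, and I can move on. The four readings average about 316 nm with a standard deviation of 7 nm, or roughly 2%, and a fresh aliquot landing a few nanometres higher is unremarkable. One peak, a steady count rate and a PDI near 0.2 give me no reason to suspect aggregation, and I'm at about half my 600 nm limit.

I'll keep the raw values but report it as about 320 nm with a PDI of 0.2, noting the dispersant, dilution and temperature so later runs are comparable. The next measurement worth making is on the drug-loaded particles, before they go into the gel, since the thickener would confound the DLS reading.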